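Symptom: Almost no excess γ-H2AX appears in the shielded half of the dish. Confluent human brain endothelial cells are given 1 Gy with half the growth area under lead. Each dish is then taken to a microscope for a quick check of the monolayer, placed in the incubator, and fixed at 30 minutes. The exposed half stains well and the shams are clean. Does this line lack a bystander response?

Rule out handling first. Moving a dish can suppress damage millimetres from the field, probably by diluting the messengers that cells use to relay and regenerate the signal. Shams cannot reveal this because they lack that signal.

Inspect the cells before exposure, then keep them warm and motionless until fixation, without changing the medium. Run your old routine alongside, with equal timing and shams for both. In a preset band, subtract the moved dishes' sham-corrected percentage from that of the still dishes. This check matters because the evidence is slim. Meanwhile, treat your existing scores as likely underestimates.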